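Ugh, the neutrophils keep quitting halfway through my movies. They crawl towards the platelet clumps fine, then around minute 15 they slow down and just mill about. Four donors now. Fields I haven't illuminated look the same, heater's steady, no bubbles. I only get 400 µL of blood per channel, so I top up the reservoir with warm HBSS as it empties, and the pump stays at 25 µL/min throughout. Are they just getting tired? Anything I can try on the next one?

They're probably running out of blood. At 25 µL/min, 400 µL lasts 16 minutes, almost exactly when they slow down. By then your top-ups are replacing it with HBSS, which slows neutrophils and leaves them directionless, probably because clumps need fresh platelets to keep releasing attractants. Neutrophils can normally crawl for much longer.

Next time, skip the top-ups and run at 12 µL/min, which gives about 33 minutes, minus whatever your dead volume costs. That halves the shear rate and may change clump growth, so keep it consistent across donors, ideally near 100 s⁻¹ (10 µL/min per millimetre of width at 0.1 mm deep). A channel half as wide at the same depth would roughly preserve your current shear. Alternatively, build the clumps at 25 µL/min for five minutes, then drop to 10 for about another 25.

To confirm the cause, give one channel two channels' worth of the same donor's blood at 25 µL/min, and switch another to HBSS at minute eight. The first should keep going past minute 15, while the second should stall early.

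If you must top up, use the donor's own whole blood, warmed and with the same anticoagulant. Plasma may not substitute, and buffer won't, even with the calcium and magnesium that integrins need. Otherwise, end the movie before the blood runs out.

Should they still stall in undiluted blood, check that the clumps are still growing, and see whether the cells have simply reached them, where milling about is normal. Sparser clumps would give you longer tracks, provided they stay large.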